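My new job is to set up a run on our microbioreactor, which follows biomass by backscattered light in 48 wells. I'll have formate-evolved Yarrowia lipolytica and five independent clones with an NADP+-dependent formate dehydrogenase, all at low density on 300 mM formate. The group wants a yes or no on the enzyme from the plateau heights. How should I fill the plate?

Changing the detector won't change the biology. In this background the enzyme alone doesn't lift growth, though with an antioxidant final OD about doubles and the parent stays put. A plate of plain medium could hand me a false no.

So I'll use six strains, two treatments and four replicates. One medium gets 10 mg/L butylated hydroxytoluene (BHT), vortexed in from 10 g/L in acetone, and the other gets acetone only. After calibrating backscatter against OD, I'll divide each clone's plateau by the parent's. I need clones ahead in BHT, with that ratio increased beyond the scatter between wells.

I can't assume which way reactive oxygen species will go, as published effects of boosting NADPH point both ways. I'll stain each group with 20 µM dichlorofluorescin diacetate for half an hour and take fluorescence per OD at 485/535 nm. That gives me a direction but no cause.

If the advantage appears only with BHT, my answer will be yes: keep the enzyme, overexpress SOD3 or GSR1, and stain the resulting strain too.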